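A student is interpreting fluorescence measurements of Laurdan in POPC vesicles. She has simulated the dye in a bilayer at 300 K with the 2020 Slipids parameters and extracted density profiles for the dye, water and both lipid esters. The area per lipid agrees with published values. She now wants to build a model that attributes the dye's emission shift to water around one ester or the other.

Such profiles come from averaging atomic positions over a trajectory, so each ester peak reflects the backbone conformations that the force field favors. Refitting the headgroup and glycerol can move those peaks.

**1. Why is the correct area insufficient for her model?**

The 2020 refit improves headgroup order and leaves area almost untouched, yet it roughly quadruples the sn-1 order error and places both esters at one level. She could assign water to misplaced landmarks.

**2. What should she calculate first?**

She needs matched, dye-free runs of the original and updated parameters. For each hydrogen, she evaluates S = ⟨3cos²θ − 1⟩/2, θ being its C–H bond's angle to the bilayer normal. She averages absolute differences from NMR chain by chain and looks for same-carbon differences over 0.02 at sn-1 C2 and C3. She then subtracts the sn-1 ester's mean distance from the bilayer center from that of sn-2. The result should be positive and exceed its block-averaged uncertainty.

**3. Which parameters should underpin the assignment?**

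The original should do better here, though its glycerol and upper sn-2 remain imperfect. Support is limited to pure POPC at one temperature, so she should see whether her assignment survives dye simulations with both.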